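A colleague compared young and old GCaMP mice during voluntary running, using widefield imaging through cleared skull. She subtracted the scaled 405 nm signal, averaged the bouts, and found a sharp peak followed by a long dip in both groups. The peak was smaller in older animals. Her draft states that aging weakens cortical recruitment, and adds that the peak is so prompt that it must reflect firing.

The conclusion is premature. With the skull intact, blood absorption can generate a prompt peak and long dip in mice carrying no indicator, and 405 nm subtraction may leave both. She should image GFP-only mice at each age, matching expression, surgery, optics, speed, and analysis, and claim only an age difference clearly beyond theirs. Substituting glass for bone should suppress most of the spurious peak, though not the dip. Published support is thin, so her own controls must decide. Real activation is likely, but its size and age dependence remain unknown.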